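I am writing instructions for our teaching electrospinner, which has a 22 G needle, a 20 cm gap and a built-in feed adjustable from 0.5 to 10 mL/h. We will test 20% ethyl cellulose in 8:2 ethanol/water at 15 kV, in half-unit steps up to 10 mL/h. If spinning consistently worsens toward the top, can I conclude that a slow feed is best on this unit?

A series that ends in deterioration can mislead when its trend is extended to settings nobody tried. With low-viscosity ethyl cellulose, stopping at 10 mL/h ordinarily conceals a stable regime at 100–150 mL/h, where the cone sits inside the needle and yields more uniform, porous, bead-free microfibers. Rapid flow probably keeps the tip from drying.

That mistake requires an untested range that your conclusion also covers. Your feed stops at 10 mL/h, your steps span everything it offers, and your instructions concern only this unit. Nothing is being extrapolated.

So yes, that result would justify a slow feed. Run the series as planned, in a hood, and put the setting that spins most reliably into the instructions.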